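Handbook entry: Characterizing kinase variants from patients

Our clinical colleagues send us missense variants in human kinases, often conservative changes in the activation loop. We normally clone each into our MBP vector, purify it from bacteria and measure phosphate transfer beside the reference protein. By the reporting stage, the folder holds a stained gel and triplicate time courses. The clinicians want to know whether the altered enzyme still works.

Do not sign off on MBP data alone. A variant can perform well on MBP and be almost silent on GST, even though the reference works with both. MBP might prop up a fragile protein, or GST dimerization might worsen a mild defect. Triplicates would simply repeat either effect.

1. Purify reference, variant and a kinase-dead control as both MBP and GST fusions, side by side. This takes priority over making further substitutions because it tests whether the answer depends on the tag.
2. Cleave a portion of each and remove the freed tag. This shows activity without the partner, although folding or phosphorylation acquired in the bacteria may carry over.
3. Measure autophosphorylation and substrate phosphorylation together. Use equal molar kinase, since the tags differ in mass, and stay in the linear range so that a slow variant cannot catch up.
4. For every format, calculate (variant rate − dead rate) / (reference rate − dead rate). Repeat with independent preparations to distinguish format effects from batch scatter.
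5. Report "tolerated in vitro" only when all formats retain activity, and "inactive in vitro" only when all are near zero. Otherwise, write "construct-dependent" and examine aggregation, stability and activation-loop phosphorylation. Any interim report on one format must name the tag and be marked provisional.
6. Express the variant from its native promoter in knockout cells, beside a reference rescue at comparable protein levels. An active fusion does not guarantee cellular function. Failed rescue, however, could reflect faulty regulation with intact catalysis.
7. Detect phosphorylation directly before invoking it, because acidic mimics can themselves inactivate a kinase.

This policy rests on narrow evidence. We do not know how often tags alter a verdict or which is more faithful, and cleavage is an unproven precaution. The parallel preparations let you check your own variant.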